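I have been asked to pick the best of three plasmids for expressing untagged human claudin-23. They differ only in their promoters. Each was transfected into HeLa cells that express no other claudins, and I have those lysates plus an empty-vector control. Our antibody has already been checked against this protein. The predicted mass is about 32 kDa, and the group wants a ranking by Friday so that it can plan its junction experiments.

Before choosing a gel, I should ask whether I can trust the predicted mass. With claudins, that becomes doubtful when I move from transfected cells to native protein in an epithelium. There, claudins assemble with one another, and some assemblies seem to withstand SDS. Native claudin-23 in colonic cells can run near 130 kDa, so those samples would need a whole-lane image and knockdown to identify the band.

Every sample in this job, however, comes from HeLa cells with no other claudins. That is the setting in which transfected claudin-23 runs as a monomer, and I am drawing no conclusion about native protein. The ordinary blot will do.

I will load equal protein on a 12% gel, transfer as usual, and measure the band near 32 kDa that is missing from the empty-vector lane. I will keep the exposure below saturation and divide each signal by its lane's total protein stain. After checking that transfection efficiency was comparable, I can rank the plasmids on those values.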